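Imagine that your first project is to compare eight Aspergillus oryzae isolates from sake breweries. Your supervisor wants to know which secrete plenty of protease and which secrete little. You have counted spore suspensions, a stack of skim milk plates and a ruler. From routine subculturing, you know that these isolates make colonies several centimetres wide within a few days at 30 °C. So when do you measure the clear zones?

Measure on day ten, after three days at 30 °C and seven in the refrigerator at 4 °C. Why wait? Two fronts are moving across that plate, the digestion and the fungus, and you see only the gap between them. If the fungus keeps pace, your best secretor can score zero. You might try looking on day one, but there may be hardly any enzyme yet. Chilling parks the fungus while the protease it has already made creeps onward.

So spot about a thousand conidia on replicate plates of equal depth, all with the same nitrate-free recipe. Mark and photograph the edges on day three, and bag the plates for the cold. At the end, report colony diameter, clearing diameter and half their difference.

These timings aren't a proven optimum, so pilot them. Do the colonies stop, with agar to spare? Does a known producer show a ring? Does a blank stay cloudy? Then treat every isolate identically, and confirm any difference you care about with a supernatant assay.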